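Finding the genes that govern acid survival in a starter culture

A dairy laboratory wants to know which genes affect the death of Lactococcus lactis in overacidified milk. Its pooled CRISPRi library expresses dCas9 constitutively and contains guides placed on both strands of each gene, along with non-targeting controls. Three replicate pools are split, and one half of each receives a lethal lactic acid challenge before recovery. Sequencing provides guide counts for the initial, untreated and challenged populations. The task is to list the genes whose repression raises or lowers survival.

Begin by separating the guides according to the strand with which they pair. Coding-strand guides repress strongly, whereas template-strand guides repress mildly and do little at most genes. Ribosomal genes, however, are so sensitive to dosage that their strong guides disappear before the challenge, while their weak guides persist as partial loss-of-function alleles. An analysis limited to strong guides misses these genes, and one that uses weak guides as controls puts real effects into the null.

1. Build the null from the non-targeting guides. Never average the two strand classes together.
2. Convert counts to frequencies. Calculate baseline fitness as log2(untreated/initial) and acid response as log2(challenged/untreated).
3. Set an untreated count cutoff where replicate agreement deteriorates. Score a gene from its coding-strand guides if at least two pass.
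4. For essential genes that have lost their strong guides, score the template-strand guides and label the result. A flat score is inconclusive because repression may be too slight.
5. Average the selected guides and calculate Z = (gene mean − null mean)/null standard deviation. Compare them with the null guides by a Mann-Whitney test, correcting for multiple testing.
6. Plot template-strand responses by functional class, so that inactive guides elsewhere cannot bury a ribosomal shift.

Expect translation genes to move toward tolerance as a group, probably because slower metabolism or persistence protects cells. Repressing cell wall synthesis or DNA replication often sensitizes cells instead. Direct evidence for the protection comes from antibiotics in one species, so its presence and size under acid must be measured.

A modest baseline cost supports real knockdown, but slow growers can also look enriched because the untreated pool doubles more often. Confirm protection with absolute colony counts before and after the challenge. Use inducible knockdowns titrated to about 50–90% of control fitness without stress, preferably targeting genes that are last in their operons.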